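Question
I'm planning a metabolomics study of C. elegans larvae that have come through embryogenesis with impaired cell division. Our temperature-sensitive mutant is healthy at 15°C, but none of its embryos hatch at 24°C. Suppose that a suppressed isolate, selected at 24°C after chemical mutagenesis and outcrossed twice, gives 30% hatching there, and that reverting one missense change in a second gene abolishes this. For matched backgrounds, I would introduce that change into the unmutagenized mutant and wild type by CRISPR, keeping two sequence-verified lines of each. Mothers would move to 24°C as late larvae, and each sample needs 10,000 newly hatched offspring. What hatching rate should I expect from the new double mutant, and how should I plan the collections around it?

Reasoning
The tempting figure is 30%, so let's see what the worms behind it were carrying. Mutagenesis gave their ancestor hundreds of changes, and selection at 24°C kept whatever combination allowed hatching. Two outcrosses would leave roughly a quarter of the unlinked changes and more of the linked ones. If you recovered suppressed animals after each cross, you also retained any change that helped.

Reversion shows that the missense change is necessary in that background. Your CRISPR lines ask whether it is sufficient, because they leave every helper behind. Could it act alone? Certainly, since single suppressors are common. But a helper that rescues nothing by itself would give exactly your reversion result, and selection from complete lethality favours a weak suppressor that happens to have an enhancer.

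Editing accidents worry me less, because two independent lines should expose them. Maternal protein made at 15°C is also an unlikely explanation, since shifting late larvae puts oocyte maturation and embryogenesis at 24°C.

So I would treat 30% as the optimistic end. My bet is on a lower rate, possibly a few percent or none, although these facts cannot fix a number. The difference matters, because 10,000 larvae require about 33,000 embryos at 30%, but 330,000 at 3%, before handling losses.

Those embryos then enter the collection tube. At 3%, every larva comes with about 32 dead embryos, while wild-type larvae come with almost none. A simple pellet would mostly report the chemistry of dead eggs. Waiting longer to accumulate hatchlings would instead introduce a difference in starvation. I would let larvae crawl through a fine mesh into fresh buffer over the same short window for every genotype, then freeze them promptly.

No mesh helps if nothing hatches, so does the study need 24°C at all? That was the selection temperature, while your question only requires larvae that survived impaired division. The mutant goes from healthy at 15°C to dead at 24°C, so somewhere between them its function falls below what an embryo needs. A weak suppressor should move that boundary upwards. Without helpers it may stop just short of 24°C, leaving a slightly cooler range where the double mutant hatches and the parent mostly dies. That range could be narrow, so the steps should be small.

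Before booking collections, I would count hatching per mother at 24, 23.5 and 23°C, with the same late-larval shift and a thermometer beside the plates. Run both double-mutant lines with the unsuppressed parent, the original isolate, wild type and the suppressor-only lines, and continue down in half degrees if the doubles still fail. Choose the warmest setting at which both hatch usefully and clearly outperform the parent, then confirm under the microscope that their divisions are still abnormal there.

Be prepared for almost no hatching at 24°C, with better prospects slightly below it. Collect every genotype at the chosen temperature, and size each culture by dividing 10,000 by the measured fraction of embryos recovered as larvae.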